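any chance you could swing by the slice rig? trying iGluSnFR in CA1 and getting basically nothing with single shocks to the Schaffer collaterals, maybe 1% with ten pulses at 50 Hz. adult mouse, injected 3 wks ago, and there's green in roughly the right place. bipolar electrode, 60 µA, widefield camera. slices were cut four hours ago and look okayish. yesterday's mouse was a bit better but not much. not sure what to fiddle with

I can't come to the rig, but I'd start by putting a field electrode in stratum radiatum, in the green patch, 200 to 300 µm from the stimulator. My bet is that you're activating too few healthy fibres. Step from 20 to 200 µA with 0.1 ms pulses, looking for a fEPSP of around 0.5 to 1 mV that dwarfs the fibre volley.

- If there's no volley, suspect stimulation. Check the isolator battery and leads, especially if the artefact is missing too, then seat the tips just into radiatum. If current is flowing, try another slice.
- If there's a big volley but little fEPSP, suspect the slices. Check that the ACSF has 2 to 2.5 mM calcium and is well bubbled. Next time, cut in cold NMDG solution, recover in it for about 12 minutes at 33°C, transfer to holding ACSF, and image one to three hours later.
- If the fEPSP is good, it's imaging or expression. Widefield background dilutes the response, so close down the field stop, use a 20x or 40x water objective, and measure a small ROI within about 100 µm of the stimulator. Run at 100 Hz or faster, subtract the camera offset, and average 10 to 20 trials, with blank trials to correct for bleaching.

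Also compare your green with an uninjected region at the same exposure. Radiatum should be obviously brighter, and if it isn't, you may be seeing autofluorescence. Three weeks is normally enough, so I'd check targeting and titre before waiting longer.

For a quick sensor test, puff 1 mM glutamate into the tissue, since uptake blunts bath application. Do it last, as it's hard on the slice. If that works and the fields are good but single shocks stay invisible, try 4 mM calcium, then two-photon or iGluSnFR3 if you're on an older variant. Even a good prep may give only a few percent per shock in widefield.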